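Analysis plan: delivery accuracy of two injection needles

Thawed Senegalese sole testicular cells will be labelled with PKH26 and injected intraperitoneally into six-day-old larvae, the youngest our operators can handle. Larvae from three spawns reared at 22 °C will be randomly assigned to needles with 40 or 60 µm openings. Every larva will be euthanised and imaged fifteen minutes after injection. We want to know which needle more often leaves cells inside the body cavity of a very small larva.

We will use the six-day-old larvae as proposed. Waiting for the onset of metamorphosis matters when donor cells must become incorporated into the gonad over the following weeks. Here the endpoint is physical delivery at fifteen minutes, so gonadal receptiveness plays no part.

For each needle, a blinded scorer will divide the larvae with labelled cells in the cavity by the larvae injected. We will compare needles by logistic regression, adjusting for spawn and operator, and report the effect on delivery with its 95% confidence interval.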